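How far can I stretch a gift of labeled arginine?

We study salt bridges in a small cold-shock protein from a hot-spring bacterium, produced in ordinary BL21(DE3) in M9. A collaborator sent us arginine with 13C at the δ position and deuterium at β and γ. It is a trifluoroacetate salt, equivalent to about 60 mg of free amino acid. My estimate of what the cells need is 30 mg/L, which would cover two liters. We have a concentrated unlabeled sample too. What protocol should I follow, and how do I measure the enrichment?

Plan on 750 mL at most. Your strain makes its own arginine, and feedback inhibition does not make a dose based on consumption sufficient. The response is sigmoidal: expect poor labeling up to around 40 mg/L, a steep rise, and then more than 85% at 80–120 mg/L. Two liters would waste much of your gift. Diversion into polyamines might explain this, but that is unproven.

1. Convert the salt to free arginine by cation exchange, eluting with dilute ammonia. Dry it and determine how much you recovered.
2. Set the culture volume in liters to the recovered milligrams divided by 80, which gives about 0.45 mM. Divide by 100–120 for extra margin. If you later buy the hydrochloride, weigh 1.2 times as much.
3. Add the label when the OD600 reaches about 0.6. Wait 30 minutes, induce, and express for about three hours at 37 °C.
4. Purify the protein and collect 1H–13C HSQC spectra of it and your unlabeled sample.
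5. Divide labeled by reference heights for the natural-abundance methyl peaks. Their mean, s, corrects for concentration and scan count.
6. Find the equivalent ratio, R, for each arginine Cδ–Hδ peak, near 43.5 and 3.1 ppm. Your deuterons will shift these by about −0.2 ppm in carbon. Skip reference peaks near the noise.
7. Calculate 0.011 × R/s, where 0.011 is the natural abundance of 13C, and average over residues. This labeled fraction is approximate, since deuteration narrows lines and can inflate heights.

Do run that check, because the evidence for these doses is narrow and other labs' experience is mixed. For D2O, denser cultures, longer inductions or another strain, test small cultures across 40–160 mg/L, fit a sigmoid, and take the lowest dose on the plateau. Spermidine or ornithine may help at low doses, but do not cut the arginine on that basis without testing.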